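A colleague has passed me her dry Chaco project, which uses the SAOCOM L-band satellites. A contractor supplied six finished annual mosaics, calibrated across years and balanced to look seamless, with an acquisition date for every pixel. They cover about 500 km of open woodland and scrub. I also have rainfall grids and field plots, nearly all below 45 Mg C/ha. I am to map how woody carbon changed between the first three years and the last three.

The satellite differs from ALOS, but these are still strips from different days, adjusted by someone else. A leftover 0.5 dB offset is 12% in power, or about 4% annually over my three-year interval. That could swamp real change.

My first thought was to regress on rainfall. However, the balancing has probably weakened the link between wetness and brightness, so stripes could survive. Plain averaging would only dilute them. I need to identify bad acquisitions from the change maps themselves.

1. I will aggregate linear power to one hectare and calculate 100 × (late − early) / (early × years elapsed) for all nine early–late pairs.
2. I will choose a window covering at least three or four paths, large enough that clearing barely affects its statistics. I will try 240 km across track by 90 km along it.
3. Inside it, I will divide each map by days between acquisitions, giving one segment per path combination.
4. For each segment, I will find the lower and upper quartiles of change, plus the fraction of wooded pixels (above 10 Mg C/ha) exceeding the median change across all pairs.
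5. I will flag segments with any statistic outside its 10th–90th percentile range across that window's segments and pairs.
6. I will move the window by thirds in each direction, masking an area from a pair if more than half its windows flagged it.
7. I will build full-resolution period means of backscatter and date, weighting each year by its surviving pairs, from zero to three.
8. I will convert to biomass, subtract and divide by each pixel's interval. For uncertainty, I will model weighted standard error against backscatter at stable sites and propagate it with calibration error.

These settings come from ALOS data in one region, so I will vary them, checking that seams fade, stable sites stay flat and known clearings remain. Bias shared by a whole period will escape detection, and brief disturbances may be missed.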